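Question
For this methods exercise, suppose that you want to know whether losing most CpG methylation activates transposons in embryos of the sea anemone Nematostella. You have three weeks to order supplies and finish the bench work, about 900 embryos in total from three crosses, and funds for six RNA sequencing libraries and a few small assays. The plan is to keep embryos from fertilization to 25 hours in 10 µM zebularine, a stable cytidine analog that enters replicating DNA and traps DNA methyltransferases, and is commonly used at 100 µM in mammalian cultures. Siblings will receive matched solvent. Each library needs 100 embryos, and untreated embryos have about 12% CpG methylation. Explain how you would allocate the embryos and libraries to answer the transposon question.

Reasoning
The result will be a ratio of transposon reads in treated and control embryos. For that ratio to reflect methylation loss, zebularine must enter the embryo, be phosphorylated, be converted to its deoxy form, compete with maternal nucleotides for incorporation, and trap enough enzyme. If any step falls short, you could get a ratio of one from normally methylated embryos, which would look just like evidence that methylation is dispensable.

Too little replication is an unlikely obstacle, since embryos divide many times in 25 hours and a few rounds without maintenance would suffice. Decay is also unlikely with a stable compound. Potency remains a serious doubt. Zebularine is inefficiently activated even in mammalian cells, and you would use a tenth of their usual dose in an egg probably stocked with methyltransferase. I think 10 µM is more likely than not to leave most methylation intact. Simply raising it could sicken embryos without demethylating them, so appearance cannot tell you whether it worked.

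Six libraries need 600 embryos, leaving 300 to find an effective treatment first. Order zebularine together with GSK-3484862, which I know as a mammalian DNMT1 inhibitor that needs no metabolic activation, though its effect here also needs measuring. Stagger spawning so that the pilot finishes by about day twelve. Use six groups of 50 embryos: solvent, zebularine at 10, 100 and 500 µM, and two doses of the other inhibitor. At 25 hours, score development and measure CpG methylation with a quick quantitative assay, such as a luminometric restriction assay. Choose the mildest treatment that removes well over half, ideally equivalent to a fall from 12% to 4% or less, while leaving development comparable to controls.

Then give each of the three crosses 100 treated and 100 solvent embryos, extracting DNA and RNA from the same lysates so that you can confirm the loss in the material sequenced. If no treatment qualifies, keep the sequencing money and report the question as untested. Spend the six libraries on those three sibling pairs only once most methylation is demonstrably gone.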